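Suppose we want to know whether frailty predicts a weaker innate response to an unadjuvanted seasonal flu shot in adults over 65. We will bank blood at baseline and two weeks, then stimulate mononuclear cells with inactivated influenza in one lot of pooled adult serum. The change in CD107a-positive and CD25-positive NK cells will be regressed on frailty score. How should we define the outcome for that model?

Each reading arises from cells and serum together, so write it as R(cells, serum). Pooled serum already supports influenza-induced CD107a and CD25 at baseline, and neither moves much afterward, so subtracting visits can miss a response. Vary each input separately, with its own marker.

Cellular change = IFN-γ(later cells, pool) − IFN-γ(baseline cells, pool).

Antibody change = CD107a(baseline cells, later plasma) − CD107a(baseline cells, baseline plasma).

Since laboratories get differing results, pilot both alongside an IgG-depleted control. Then regress each on frailty, stratifying the first by cytomegalovirus status and the second by vaccine type.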